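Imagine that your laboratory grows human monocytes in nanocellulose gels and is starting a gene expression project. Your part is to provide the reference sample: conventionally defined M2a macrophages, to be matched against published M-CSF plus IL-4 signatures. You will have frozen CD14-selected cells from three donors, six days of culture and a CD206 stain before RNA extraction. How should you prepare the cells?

The usual approach is to add M-CSF and IL-4, and its flaw, when all you want is CD206 in a 3D culture, is that you may be adding factors you do not need. In serum-free medium, phosphorylated nanocellulose turns most human monocytes CD206-positive unaided, to about the level the cytokines achieve on plastic. If you wanted cytokine-free M2-like cells, that would be the gel to reach for.

But look at what this sample is for. It must represent conventional M2a macrophages, and those are defined by their treatment. Sharing one surface marker would not make gel-induced cells a substitute. Here the cytokines are exactly what you need.

So plate the monocytes on plastic, with 50 ng/mL M-CSF from the start, and add 20 ng/mL IL-4 on day three. Match the medium and IL-4 exposure to the signature you are using if its conditions differ. Keep M-CSF-only wells from each donor so that you can see the IL-4 response. On day six, confirm viability and CD206, and extract your reference RNA from the cytokine-treated cells.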